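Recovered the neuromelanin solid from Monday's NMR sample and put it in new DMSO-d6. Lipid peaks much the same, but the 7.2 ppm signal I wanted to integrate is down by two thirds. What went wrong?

Probably nothing went wrong: the 7.2 ppm material stayed in Monday's DMSO. Neuromelanin barely dissolves, so adding fresh solvent amounts to a second extraction. That peak comes from loosely associated material, possibly peptides, and tends to disappear after two or three extractions while the pigment's dolichol lipid signals persist. Do not integrate it as melanin.

I would check in this order:

1. Run Monday's liquid and any washings, if you kept them. A strong 7.2 ppm signal there supports extraction. Otherwise, use Monday's spectrum for relative integrals.

2. If the new sample soaked for less time, match Monday's time and temperature, then rerun it. A growing signal means slow dissolution.

3. Compare the relaxation delay, water suppression and baseline correction, then rerun with matched settings. Presaturation can weaken an NH signal through exchange, particularly in wetter DMSO.

4. Extract the same pellet once or twice more at a fixed volume, stirring very slowly for 48 hours (no sonication needed). Expect 7.2 ppm to fade while 1.6, 2.0 and 5.1 ppm remain.

5. Run a water-suppressed diffusion (DOSY) spectrum. Peaks diffusing faster than the 5.1 ppm signal are probably not attached to the pigment. As a last test, add a drop of D2O, which removes NH signals but leaves aromatic CH.

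Report any 7.2 ppm integral as DMSO-extractable material, summing the extracts against a known standard. The melanin itself is proton-poor and effectively invisible here, so quantify it by chemical degradation with HPLC of melanin markers.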